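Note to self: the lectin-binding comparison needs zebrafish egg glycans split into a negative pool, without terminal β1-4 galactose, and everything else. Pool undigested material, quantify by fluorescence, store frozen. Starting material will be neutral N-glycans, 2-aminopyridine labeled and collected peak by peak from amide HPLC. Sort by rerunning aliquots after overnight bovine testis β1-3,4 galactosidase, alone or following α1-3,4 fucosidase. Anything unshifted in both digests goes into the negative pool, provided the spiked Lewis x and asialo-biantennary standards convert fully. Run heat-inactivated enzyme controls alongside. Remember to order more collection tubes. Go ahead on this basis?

The negative pool depends on treating resistance to digestion as absence of terminal β1-4 galactose. For ordinary antennae that is reasonable. The asialo-biantennary standard shows that the galactosidase works, Lewis x shows that the fucosidase unmasks a blocked galactose, and heat-inactivated controls expose shifts unrelated to enzyme activity.

Does the enzyme's β1-3 activity matter? It could send some true negatives into the other pool, but would not contaminate the negative one. Sialic acid capping is not at issue in a neutral fraction, and losing a hexose should give a visible shift on amide HPLC.

The source is more troubling. Zebrafish egg glycans can carry an extra galactose on Lewis x, giving Galβ1-4Galβ1-4(Fucα1-3)GlcNAc. That antenna ends in precisely the residue to be excluded, yet neither standard contains it. Would it shift? The outer galactose is attached to another galactose beside a fucosylated branch, and cleavage of ordinary lactosamine does not establish cleavage there. The extension could also obstruct the fucosidase, so that each enzyme needs the other to act first.

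I cannot be sure that these preparations would fail on it. But if they did, both standards would convert fully, the peak would stay put in both digests, and a potentially abundant galactose-terminated glycan would enter the negative pool. Any lectin binding it caused would then be misread as galactose-independent, and pooling would have erased the easy way of finding out.

Can it be recognised without relying on the same enzymes? The peaks are already separate and labelled, so mass spectrometry needs only small aliquots. Oligomannose compositions are readily identified, while fragmentation can reveal an antenna containing two hexoses, a HexNAc and a fucose.

Go ahead with the digests, but change the pooling rule to require MS, with fragmentation where needed, on each unshifted peak. Admit those whose structures are consistent with having no terminal galactose, such as oligomannose or GlcNAc-terminated glycans. Put any with the extended antenna, or an unresolved terminal hexose, in with everything else.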